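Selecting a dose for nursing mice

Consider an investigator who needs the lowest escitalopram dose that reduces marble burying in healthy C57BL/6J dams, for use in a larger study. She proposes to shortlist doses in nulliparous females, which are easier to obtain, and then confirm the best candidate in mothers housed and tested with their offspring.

Both stages can reject a useful dose. Dams with pups bury about one marble in 20, in home or novel cages, so reductions barely register. Repeated low-dose citalopram lowers separated dams to about that level without detectably affecting nulliparous females. Whether this reflects lactational sensitivity or a dampened reaction to separation, those females cannot settle the dose.

Escitalopram may behave differently and needs its own dose series in dams. Separate every group, including vehicle, for 30 minutes before testing, keeping pups warm elsewhere. Choose the lowest dose that clearly reduces burying during separation.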